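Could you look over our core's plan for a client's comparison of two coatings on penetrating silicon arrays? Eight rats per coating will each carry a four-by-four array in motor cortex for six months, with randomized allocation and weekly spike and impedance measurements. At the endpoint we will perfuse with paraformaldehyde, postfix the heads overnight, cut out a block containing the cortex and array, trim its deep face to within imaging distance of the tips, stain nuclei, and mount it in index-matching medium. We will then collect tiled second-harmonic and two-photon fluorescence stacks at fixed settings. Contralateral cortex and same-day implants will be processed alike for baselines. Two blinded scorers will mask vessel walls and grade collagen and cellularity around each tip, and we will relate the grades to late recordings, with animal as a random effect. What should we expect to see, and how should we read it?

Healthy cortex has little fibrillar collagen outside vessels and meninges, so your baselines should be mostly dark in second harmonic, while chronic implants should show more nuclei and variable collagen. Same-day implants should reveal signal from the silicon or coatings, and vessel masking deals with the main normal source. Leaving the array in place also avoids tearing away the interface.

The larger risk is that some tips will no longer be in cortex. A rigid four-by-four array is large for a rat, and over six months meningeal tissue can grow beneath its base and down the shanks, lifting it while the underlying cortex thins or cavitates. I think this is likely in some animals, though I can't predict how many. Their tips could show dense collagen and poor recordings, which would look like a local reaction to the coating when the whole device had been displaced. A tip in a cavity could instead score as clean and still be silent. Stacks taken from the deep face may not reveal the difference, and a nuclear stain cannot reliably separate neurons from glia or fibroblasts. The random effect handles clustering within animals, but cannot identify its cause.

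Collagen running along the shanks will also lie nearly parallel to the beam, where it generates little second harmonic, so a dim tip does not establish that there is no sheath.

Do these limits make the grades wrong, or only narrow what they mean? The deciding point is whether the tissue seen at a tip was there during life. You perfuse with the array in place and image it inside the block, so no extraction step can strip tissue away or drag surface membrane onto the tips. Even around a lifted array, you are grading what the electrode actually sat in. Lifting would complicate the explanation for that tissue, and fiber orientation could hide some of it, but neither would create a capsule after death.

I would run the plan as written, noting any obvious lifting or cavity seen during trimming and imaging. Read cellular, nonvascular collagen above both baselines as probable encapsulation formed in vivo, without taking a dim tip as proof of healthy cortex. Compare the coatings with the rat as the unit of replication, and report any link between higher grades and poorer late recordings as an association, to which displacement may contribute.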